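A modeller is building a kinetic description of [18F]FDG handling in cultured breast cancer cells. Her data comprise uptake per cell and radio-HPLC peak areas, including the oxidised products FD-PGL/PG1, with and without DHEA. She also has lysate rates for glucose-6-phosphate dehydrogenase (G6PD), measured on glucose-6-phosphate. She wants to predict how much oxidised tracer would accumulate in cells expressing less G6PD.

Begin with what creates the peak. Tracer enters, becomes FDG-6-phosphate and is oxidised, so:

Amount = G6PD production + other production − removal.

Chromatography measures a share of cellular radioactivity, so:

Amount = (lactone plus acid area ÷ summed peak areas) × uptake per cell.

Production depends on FDG-6-phosphate supply and on activity towards that substrate. A glucose-6-phosphate assay measures neither, and ignores removal. It therefore cannot fix even the sign of a drug's effect. DHEA and G6PDi-1 can increase uptake and FD-PGL/PG1, whereas depleting G6PD can remove roughly two thirds of the peak.

Two measurements follow from this. First, obtain the drug's effect on oxidation by assaying each substrate separately (30 mM, with 0.6 mM NADP+, at 340 nm), with and without inhibitor. Second, and most importantly, silence G6PD and hexose-6-phosphate dehydrogenase individually in intact cells, immunoblot near 72 hours, and label. The latter enzyme may contribute little. Base the prediction on:

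Relative product = knockdown amount ÷ control amount.

Support is limited and varies between laboratories, so verify this ratio in the line being modelled.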